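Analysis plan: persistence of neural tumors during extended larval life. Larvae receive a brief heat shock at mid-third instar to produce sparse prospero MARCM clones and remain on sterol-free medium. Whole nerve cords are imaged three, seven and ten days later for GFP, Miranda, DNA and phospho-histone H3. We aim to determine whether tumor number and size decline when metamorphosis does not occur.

Tumors will be segmented from Miranda with the GFP channel switched off. Late-induced mutant neuroblasts turn quiescent-like in roughly a week, and many cease to show GFP, so segmentation by the reporter could record persistent tumors as shrinking or absent.

A tumor will be any contiguous three-dimensional group of supernumerary Miranda-positive cells, with nuclear signal accepted. Solitary neuroblasts at sites mapped in controls of equal age and diet will be excluded. Primary outcomes will be cells per cluster and clusters per cord, including clusters with no green cells.

GFP will be scored last. For each day separately, we will divide GFP-positive cluster neuroblasts by all cluster neuroblasts. A decline in this fraction with stable primary outcomes will be interpreted as reporter loss, with extensions and reduced phospho-histone H3 indices supporting quiescence. Declining Miranda counts will prompt direct tests of death and differentiation.

Clustering is an unvalidated proxy for lineage and misses clones without extra neuroblasts. We will check that both markers agree on day three and that uninduced animals have no clusters.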